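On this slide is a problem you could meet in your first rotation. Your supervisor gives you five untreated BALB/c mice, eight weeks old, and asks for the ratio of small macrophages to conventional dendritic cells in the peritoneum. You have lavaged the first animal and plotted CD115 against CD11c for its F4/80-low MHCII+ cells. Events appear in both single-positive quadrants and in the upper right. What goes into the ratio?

Watch the upper right quadrant, because two lineages share it. Hand it all to the macrophages on the strength of CD115, and you swell your numerator while shrinking your denominator. Would CD64 or CD206 settle things? No, you must look inside the cells. Fix, permeabilize and stain each lavage for RELMα. That quadrant's RELMα+ events belong in the numerator with the CD115 single-positives. Its RELMα− events, the apparent dendritic cells, belong in the denominator with the CD11c single-positives. This rests on little evidence, so verify important conclusions through CCR2 or Flt3L dependence.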